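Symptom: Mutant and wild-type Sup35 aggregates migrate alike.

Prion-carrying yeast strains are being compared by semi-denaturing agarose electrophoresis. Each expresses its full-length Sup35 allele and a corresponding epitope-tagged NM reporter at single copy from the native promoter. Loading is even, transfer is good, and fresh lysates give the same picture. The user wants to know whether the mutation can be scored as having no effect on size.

Possible cause: The reporter may have removed a real difference. NM assembles with full-length Sup35 and can change the resulting aggregates. Modest expression and a matching mutation do not rule this out, and rerunning the gel cannot reveal it.

Action: Compare strains that carry no reporter, using equal protein levels and an antibody to Sup35. Score the mutation from this result.

Where a tag is essential, insert a small epitope between the M and C domains of each full-length allele. Put tagged and reporter-free pairs on one gel, and require agreement in both the direction and approximate magnitude of any shift. Repeat this check for each new mutant.

Interpretation: A shift that appears without NM and disappears with it indicates masking. If neither pair shifts, the negative result may be real. Check it by following seed recovery after guanidine treatment in reporter-free cells. If only NM strains are available, record "no detectable difference with NM present."

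Limits: Masking is documented for a single deletion in one strong [PSI+] background. Its frequency is unknown.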